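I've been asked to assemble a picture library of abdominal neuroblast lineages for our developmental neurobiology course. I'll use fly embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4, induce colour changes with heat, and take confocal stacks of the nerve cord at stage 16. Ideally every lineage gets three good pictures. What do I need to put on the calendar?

Each picture comes from a heat-induced recombination event, and these don't sample lineages evenly. Shocking at stages 5–8 will leave me short of six late-delaminating ones: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Recombination probably happens only after delamination, but that's unconfirmed. Separate embryos shocked at stage 11 will supply the six, although early lineages will usually lack their first-born cells either way. I'll book two one-hour collections, age them a further 2.5 and 6 hours respectively at 25°C, and shock each once for 28 minutes at 37°C.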